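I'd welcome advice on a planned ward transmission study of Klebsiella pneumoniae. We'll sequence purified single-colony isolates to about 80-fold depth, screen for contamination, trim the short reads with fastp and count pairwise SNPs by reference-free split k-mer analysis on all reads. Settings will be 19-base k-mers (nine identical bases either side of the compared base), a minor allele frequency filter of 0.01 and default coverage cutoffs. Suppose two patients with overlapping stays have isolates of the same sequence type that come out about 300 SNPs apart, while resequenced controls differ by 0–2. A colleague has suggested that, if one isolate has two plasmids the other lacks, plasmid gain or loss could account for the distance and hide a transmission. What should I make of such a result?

The obvious reading is that these patients carry distinct strains of the same sequence type. Klebsiella pneumoniae accumulates roughly a few to ten SNPs per genome per year, and recent transmission pairs usually fall within about 20–25. A distance of 300 is far beyond that, and your controls put technical noise at only 0–2.

Your colleague's suggestion deserves a thought, because using all reads does include plasmid DNA. For it to change the answer, though, sequence present in just one isolate would have to generate nearly all of those SNPs. Split k-mer analysis calls a SNP only when both isolates contain the same pair of flanks with different middle bases. K-mers from an extra plasmid generally have no partner in the other isolate, so they reduce the proportion of shared k-mers without adding to the SNP count.

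Could some find partners by accident? Eighteen flanking bases allow about 69 billion combinations. Comparing, say, 200 kb of plasmid with both strands of a 5.5 Mb genome gives roughly 30 chance matches, and shared insertion sequences could add some more. However, if the isolates really were near-identical, the plasmid carrier would also have its own copy of each matching site. Conflicting middle bases within that isolate would make the site ambiguous and exclude it, particularly with a minor allele filter as low as 0.01. Even counting every chance match would leave you far short of 300. Divergent versions of a plasmid carried by both isolates can contribute SNPs, but that is different from simply gaining or losing two.

The obvious reading therefore holds. The two extra plasmids would not explain the distance, and you should report the pair as not supporting recent transmission of the sequenced strain, despite the shared sequence type and overlapping stays.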